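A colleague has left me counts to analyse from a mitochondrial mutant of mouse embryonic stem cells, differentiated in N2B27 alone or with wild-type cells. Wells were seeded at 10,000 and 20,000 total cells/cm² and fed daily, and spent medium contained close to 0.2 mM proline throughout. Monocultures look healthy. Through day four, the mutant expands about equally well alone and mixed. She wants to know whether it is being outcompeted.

Before I call this negative, I should ask whether the cultures allowed competition. Defective stem cells can appear to escape in crowded wells, probably because the proline runs out. Without extracellular proline, their protective ATF4 response stays on despite wild-type neighbours. That density effect has mixed support across labs, so anyone reading such counts should check their own conditions.

Here the wells were sparse, and proline was still near its normal concentration when the medium came off. Depletion cannot explain the survival. I have no reason to reseed or supplement, and I can analyse the counts as usual.

For each replicate, I will divide final mutant number by seeded mutant number, then calculate elimination = 1 − (expansion in coculture / expansion in monoculture), pairing cultures of equal total density. I will report the mean and its confidence interval for each density. If the intervals sit tightly around zero, I will tell her that this mutant shows no detectable elimination through day four under these conditions.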